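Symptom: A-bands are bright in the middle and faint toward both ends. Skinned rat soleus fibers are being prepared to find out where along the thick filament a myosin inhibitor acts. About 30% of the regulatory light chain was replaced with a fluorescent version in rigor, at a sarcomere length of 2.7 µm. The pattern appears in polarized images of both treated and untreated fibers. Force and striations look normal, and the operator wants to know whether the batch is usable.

The usual first response is to wash longer or remake the protein. Neither is likely to help if the label simply entered where access was easiest. Partial rigor exchange tends to favor the P-zone, near the filament center and largely outside overlap, despite any loosening of light chains on strained heads. The mechanism is unproven and not every lab sees this, so check your soleus fibers before discarding them.

1. Find where overlap began by subtracting soleus thin-filament length from 1.35 µm. Expect enrichment inside that distance from the M-line.

2. Measure the point spread function (PSF). Fit total intensity with blurred uniform and zone-specific densities, ρ, starting at 10% nonspecific binding. Blur alone fades the ends, so compare both fits.

3. Calculate the orientation parameter P2 from all four polarization channels. Fit each zone using observed P2 = [PSF ⊗ (ρ·P2)] / [PSF ⊗ ρ], where ⊗ indicates convolution.

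Keep the batch if P2 is stable under both density models and its average matches whole-fiber values. Locate the inhibitor's effect from changes in P2, since brightness mainly tracks incorporation.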